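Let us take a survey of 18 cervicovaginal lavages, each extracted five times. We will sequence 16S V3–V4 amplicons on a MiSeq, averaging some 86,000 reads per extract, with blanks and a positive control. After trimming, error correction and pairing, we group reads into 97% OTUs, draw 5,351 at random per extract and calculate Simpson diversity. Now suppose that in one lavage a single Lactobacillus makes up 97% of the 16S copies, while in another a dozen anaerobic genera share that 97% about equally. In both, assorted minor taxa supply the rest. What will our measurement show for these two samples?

Simpson diversity rests on the chance that two randomly chosen reads belong to the same OTU. We square each OTU's proportion, add the squares and subtract the sum from one. Squaring gives abundant organisms nearly all the weight: a taxon at 97% contributes about 0.94 to the sum, while one at 0.1% contributes a millionth.

We might wonder whether keeping only 5,351 of some 86,000 reads loses too much. We will certainly miss some very rare taxa, but all the minor taxa together make up 3%, so they could contribute at most 0.0009 to the sum. Meanwhile, we expect about 5,190 reads from the dominant Lactobacillus in the first lavage and about 430 from each anaerobic genus in the second. The sampling error on these proportions is only about 0.2 to 0.4 percentage points, enough to move the index by roughly 0.01 or less. Using every read would give us practically the same answer.

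For the first lavage, we therefore obtain about 1 − 0.97², or 0.06. In the second, each genus accounts for about 8.1%, and if each forms one main OTU, the squares sum to about 0.078, giving a diversity of 0.92. Expressed as inverse Simpson values, these are roughly 1.1 and 13 equally abundant taxa. Across the five extracts of each, we will see one community with very low diversity and another with high diversity, clearly separated.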